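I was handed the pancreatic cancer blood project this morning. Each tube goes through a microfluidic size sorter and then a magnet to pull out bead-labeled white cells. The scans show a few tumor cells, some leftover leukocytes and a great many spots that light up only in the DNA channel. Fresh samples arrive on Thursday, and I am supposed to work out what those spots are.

My instinct is to order more lineage antibodies, but those need a cell surface. Bare nuclei have none, survive this enrichment and may far outnumber erythroblasts.

I'll therefore add fluorescent concanavalin A, which binds nuclear envelope glycans, alongside CD45/CD16, glycophorin A and CD41. It binds cells too, so I'll titrate on isolated nuclei and intact cells. Among tumor-marker-negative events, I'll score lectin-positive, lineage-negative ones as bare nuclei, checking for absent cytoplasm in brightfield. The panel could explain over 90% of background, but evidence is limited, so I'll calculate our own coverage.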